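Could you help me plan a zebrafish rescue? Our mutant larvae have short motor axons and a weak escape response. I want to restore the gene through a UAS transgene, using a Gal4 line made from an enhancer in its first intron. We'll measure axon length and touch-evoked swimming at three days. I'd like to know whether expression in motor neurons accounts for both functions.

Begin by outcrossing the Gal4 line to wild-type fish, with no UAS transgene. Score axon length and escape separately, then genotype the larvae and compare carriers with their driver-free clutchmates.

This matters because your driver contains the gene's own enhancer. In flies, drivers carrying the Lgr3 enhancer fragment R18A01 disrupt glue spreading behavior unaided, masking its rescue even while puparium shape is fully restored. I can't tell you whether a fish enhancer will do likewise, but one extra genotype lets you test yours. Otherwise, repaired axons with poor swimming could persuade you that a second cell type needs the gene.

Next, run the rescue beside mutants carrying each transgene alone, and interpret it using that first comparison. If the driver is harmless for both measures, pursue any shortfall through coverage, expression level and timing. If it impairs either, don't rely on a fresh insertion of the same fragment. Choose an unrelated motor neuron driver, confirm that it is harmless alone, and rescue in fish that lack the original construct.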